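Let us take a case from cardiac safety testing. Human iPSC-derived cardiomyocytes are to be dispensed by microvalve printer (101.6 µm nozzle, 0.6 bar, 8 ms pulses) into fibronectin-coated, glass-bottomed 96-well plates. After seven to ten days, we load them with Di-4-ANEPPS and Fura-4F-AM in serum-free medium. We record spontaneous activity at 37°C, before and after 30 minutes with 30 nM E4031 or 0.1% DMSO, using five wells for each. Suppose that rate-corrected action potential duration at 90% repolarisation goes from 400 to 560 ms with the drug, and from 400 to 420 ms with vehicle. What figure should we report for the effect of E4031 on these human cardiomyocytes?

We first separate the drug's effect from the change that comes with time, dye exposure and solvent. The treated wells lengthen by 160 ms and the vehicle wells by 20 ms, leaving 140 ms attributable to E4031.

We might wonder whether passage through the valve has injured the cells enough to distort this figure. The pressure of 0.6 bar is below that commonly used in a cell sorter with a similar nozzle, the opening is several times wider than a suspended cell, and the shear lasts only milliseconds. Any injury would mainly appear as early cell loss, and the survivors have seven to ten days to attach, couple and replace their membrane channels. To change our answer, printing would have to leave a lasting alteration in repolarisation, and we have no reason to expect one in cultures that beat spontaneously with a plausible baseline of 400 ms. Both groups are also printed alike, and each well is compared with its own baseline, so printing cannot itself create the difference between them.

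The response is what we expect from E4031, which blocks the hERG channels carrying the rapid delayed rectifier potassium current and is active at this concentration. We therefore report that 30 nM E4031 prolongs rate-corrected action potential duration at 90% repolarisation by **140 ms after vehicle correction, or 35% of baseline**, with a confidence interval calculated from the changes in the five wells per group.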